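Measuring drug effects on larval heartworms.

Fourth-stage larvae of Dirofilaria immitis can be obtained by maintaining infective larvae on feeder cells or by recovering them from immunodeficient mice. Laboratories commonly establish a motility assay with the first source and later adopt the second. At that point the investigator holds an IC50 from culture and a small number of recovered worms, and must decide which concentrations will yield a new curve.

Equal age does not imply equal sensitivity. Larvae in culture can move for weeks while growing poorly, moulting incompletely and barely expanding their Wolbachia population. Probably for this reason, they succumb to much less drug. With moxidectin the difference is around two orders of magnitude, enough for a series centred on the cultured IC50 to miss the host-reared curve altogether.

The series should therefore begin near the cultured IC50 and climb to 300–1,000 times that value, with most doses towards the upper end. For moxidectin, this means reaching at least 100 µM where solubility permits. Examine the top doses for precipitation in complete medium, and give controls the highest solvent concentration used.

After six days, fit percentage immotile against concentration C as bottom + (top − bottom) × C/(IC50 + C). Accept the estimate only when observations bracket 50%, and give a lower bound if they never get there.

The supporting evidence is narrow, and no universal conversion factor exists. Assaying both kinds of larvae together establishes the difference for a given drug.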